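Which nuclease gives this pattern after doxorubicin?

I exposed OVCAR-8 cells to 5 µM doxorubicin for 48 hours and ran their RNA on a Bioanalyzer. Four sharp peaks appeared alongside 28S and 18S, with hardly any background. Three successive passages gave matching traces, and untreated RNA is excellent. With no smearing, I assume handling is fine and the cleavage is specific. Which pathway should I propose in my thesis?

The usual reasoning treats smears as sloppy work and repeatable peaks as a cellular cleavage programme, but here that can be backwards. In clean cells, doxorubicin typically gives diffuse signal between 28S and 18S and below 18S. A Mycoplasma infection can substitute a few sharp peaks. All three passages would carry the same infection, and it need not disturb untreated RNA.

Propose no pathway yet. Have those cultures, or material saved from them, tested for Mycoplasma by PCR, and write that contamination remains a possible cause. Should they test positive, repeat with an uninfected stock or with cured cells that retest negative. Try 1–10 µM over 24–72 hours, extracting controls alongside. If broad humps replace your peaks, infection is implicated, and the humps are the response to measure.

The evidence for this effect is limited, and apoptosis or antiviral responses can also generate distinct fragments, so your trace does not prove contamination. Peaks that remain in clean cells merit follow-up. A northern blot cannot replace the PCR, because infection can alter how human rRNA itself breaks down.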